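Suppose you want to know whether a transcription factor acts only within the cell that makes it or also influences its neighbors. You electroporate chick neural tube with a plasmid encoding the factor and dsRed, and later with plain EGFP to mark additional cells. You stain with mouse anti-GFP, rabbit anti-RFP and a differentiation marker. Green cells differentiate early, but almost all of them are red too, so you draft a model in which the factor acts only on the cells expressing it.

Look at what that model rests on. You have taken red to mean that a cell makes the factor. Yet certain rabbit antibodies against RFP also pick up EGFP. With one of those, your green bystanders all turn red, and the very cells that could reveal an effect on neighbors are filed as expressers. You would still see purely red cells, so finding them settles nothing.

What you need is an embryo given EGFP alone, plus one given dsRed alone, both taken through the entire staining and imaging protocol. Inspect the EGFP embryo's cells from faintest to brightest. Are they red? Then leave out the anti-RFP, and if the red goes away, change that antibody and validate its replacement. You can also skip anti-RFP and use dsRed's own fluorescence, though weak expressers may then pass for bystanders.

We have little evidence on how widespread this is, and your antibody may be fine. But set your thresholds on those controls, sort the cells again, and only then ask whether true green-only neighbors differentiate early.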